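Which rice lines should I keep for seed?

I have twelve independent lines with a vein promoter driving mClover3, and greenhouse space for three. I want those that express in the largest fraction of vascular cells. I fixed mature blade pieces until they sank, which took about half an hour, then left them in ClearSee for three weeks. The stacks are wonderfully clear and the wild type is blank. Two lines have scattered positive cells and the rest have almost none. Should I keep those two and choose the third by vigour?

Keep all twelve for now. With so little fixation, mClover3 can disappear during clearing, probably from the dimmest cells first, so you could be discarding lines with broad, moderate expression. A blank wild type only tells you about background.

The preparation has to suit the protein. Although 1.5 hours of fixation is enough for tdTomato, mTurquoise2 and mKOκ, **mClover3 requires surface scraping as well as three hours of fixation**. Colour is no guide: mNeonGreen is not adequately rescued by scraping or even an overnight fix, and should be imaged live or replaced.

Start again with a fresh leaf from a known positive line.

1. Keeping the blade wet, draw a sharp razor over its adaxial side two or three times. Make sure the cells you count are spared.
2. Immediately cut 5 mm segments into 4% formaldehyde with 0.1% Silwet L-77. Prepare the fixative fresh from paraformaldehyde.
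3. Apply vacuum at room temperature for all three hours. Break and restore it five times at first, then every quarter of an hour, even after the pieces sink.
4. Rinse twice in phosphate-buffered saline, for a minute each time.
5. Agitate gently in ClearSee (w/v: 10% xylitol, 15% sodium deoxycholate, 25% urea) at room temperature, renewing it every one to three days. Allow four days for young leaves and up to four weeks for old ones.

These conditions rest on limited, qualitative evidence, so verify them. Mount a live, scraped 4 cm length of the same leaf in buffer, scraped side facing the lens, and compare it with freshly fixed and cleared pieces. Match depth and settings, using 506 nm excitation and 513–523 nm detection, and process wild type alongside. Should bright shallow cells fade after clearing, work on the scraping and fixation again. Once they hold their signal, recount all twelve lines and pick your three.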